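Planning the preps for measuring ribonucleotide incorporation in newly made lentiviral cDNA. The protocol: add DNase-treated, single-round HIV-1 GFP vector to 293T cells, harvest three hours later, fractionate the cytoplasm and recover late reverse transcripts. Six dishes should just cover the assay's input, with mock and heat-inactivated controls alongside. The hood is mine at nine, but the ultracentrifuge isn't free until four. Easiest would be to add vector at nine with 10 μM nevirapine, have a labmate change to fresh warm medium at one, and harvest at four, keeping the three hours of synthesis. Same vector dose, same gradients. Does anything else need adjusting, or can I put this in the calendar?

Nevirapine inhibits HIV-1 infection half-maximally at roughly tens to a hundred nanomolar, so 10 μM is about a hundredfold excess or more. That makes a good block, but releasing it requires something like a thousandfold dilution. Aspirating a 10 mL dish typically leaves 100 to 300 μL, so one refill gives you 100 to 300 nM, before counting drug that comes back out of the cells. The binding is reversible, but you could easily spend the afternoon at or above the half-inhibitory concentration.

That matters particularly for late products. They need nearly the whole template copied and both strand transfers, and three hours already catches them early in their accumulation. Even modest slowing could remove much of your yield, and six dishes only just cover the input. Neither the mock nor the heat-inactivated control would reveal the cause, since both should be blank anyway.

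Several warm washes would reduce the carryover, but 293T cells detach readily, and you have no spare material to lose. You would also still have particles sitting arrested in cells for up to four hours, with some risk of decay or movement to the nucleus, out of the fraction you collect. Three hours after release would therefore not necessarily give the same population as three hours after addition. I am less worried about nevirapine changing the cellular ratio of ribonucleotides to deoxynucleotides, because it acts on the viral enzyme and not on nucleotide supply.

The useful thing is that your schedule already has someone handling these dishes in a hood at one. Adding vector takes no longer than changing vector-containing medium and needs the same containment, so the arrest buys you very little.

Use your nine o'clock slot to label the dishes and prepare the medium and controls, leaving the vector aliquots for your labmate to thaw just before use. Drop the nevirapine, have them add vector at one, and harvest at four with the same dose and gradients. That version can go in the calendar.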